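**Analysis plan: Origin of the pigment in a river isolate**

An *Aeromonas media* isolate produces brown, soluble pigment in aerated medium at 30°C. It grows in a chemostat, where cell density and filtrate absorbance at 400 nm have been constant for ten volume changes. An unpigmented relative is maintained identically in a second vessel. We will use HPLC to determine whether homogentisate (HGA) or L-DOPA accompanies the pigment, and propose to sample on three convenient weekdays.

The culture is at steady state, so the day of sampling should make no difference. In a batch flask, HGA can rise briefly at the start of browning and be almost gone while the colour deepens, which makes it necessary to collect at the first tint. Here, pigment is continually washed out and replaced at a constant rate, so its precursor must be continually supplied. There is no passing peak to catch, and we will keep the proposed weekday schedule.

**Collection.** On each day we will record cell density and absorbance, then draw broth directly from both vessels. We will centrifuge it immediately at 16,000 × g for 10 min, mix each mL of supernatant with 100 µL of glacial acetic acid, centrifuge once more, and hold it at −20°C.

**Chromatography.** Samples will be diluted threefold with 10 mM acetic acid and passed through 0.45 µm filters. Injections of 20 µL will be separated on a 4.6 × 250 mm, 5 µm C18 column, using 90% 10 mM acetic acid and 10% methanol at 1 mL/min. HGA will be recorded at 290 nm and L-DOPA at 260–280 nm. Standards and sterile feed will accompany each run.

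**Identification.** A peak will be accepted when it matches the standard's retention time and grows as a single peak on spiking. Doubtful peaks will go to negative-ion electrospray mass spectrometry, where HGA gives m/z 167 and L-DOPA gives m/z 196.

**Interpretation.** We will report the mean and range for each vessel, along with detection limits. HGA found only in the pigmented culture will support pyomelanin. L-DOPA found in both will not establish DOPA-melanin. An absent compound will be reported as below detection. A causal claim for HGA would require that deleting *hppD* abolish both HGA and colour, and that complementation restore them.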